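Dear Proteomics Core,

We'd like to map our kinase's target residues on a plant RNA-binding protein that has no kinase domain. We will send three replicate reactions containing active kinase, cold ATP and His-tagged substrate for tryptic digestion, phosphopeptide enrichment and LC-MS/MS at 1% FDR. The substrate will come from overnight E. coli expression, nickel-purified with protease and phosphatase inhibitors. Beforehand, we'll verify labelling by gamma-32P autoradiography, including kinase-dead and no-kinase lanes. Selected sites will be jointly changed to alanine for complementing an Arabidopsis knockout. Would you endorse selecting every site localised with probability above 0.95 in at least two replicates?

Dear colleagues,

A confidently localised site in all three reactions is what your kinase would produce, but it is also what you would see if the substrate arrived already phosphorylated. Autophosphorylation is implausible without a kinase domain, and your kinase-dead and no-kinase lanes will reveal contaminating activity during the reaction. Those lanes cannot see unlabelled phosphate added inside E. coli. Bacterial serine and threonine phosphorylation is usually sparse, but phosphatase inhibitors preserve it and enrichment can make a scarcely occupied site readily detectable. It would recur across replicates and pass both the FDR and localisation thresholds, which say nothing about where the phosphate came from.

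This risk is modest, but its cost is high. An irrelevant alanine in the combined mutant could impair folding or RNA binding, and after months of plant work you might attribute failed complementation to your kinase. Matched cold reactions with the kinase-dead protein you already have would identify such sites for little extra effort.

Should the mutant instead complement fully, phosphorylation might be dispensable, or an important site might have been missed. RNA-binding proteins often contain basic or serine-rich stretches that yield very short tryptic peptides or ambiguous localisations, so a strict cutoff can discard real targets. Your radioactive assay can test this directly on the mutant protein.

We would therefore endorse the rule with two additions. Send three kinase-dead reactions from the same substrate batch, and retain only qualifying sites that are absent from those controls or clearly increased by active kinase. Then test the recombinant alanine mutant by autoradiography before transforming plants. If labelling falls to near background, proceed, and if substantial labelling remains, map the remaining sites with a second protease before finalising the construct.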